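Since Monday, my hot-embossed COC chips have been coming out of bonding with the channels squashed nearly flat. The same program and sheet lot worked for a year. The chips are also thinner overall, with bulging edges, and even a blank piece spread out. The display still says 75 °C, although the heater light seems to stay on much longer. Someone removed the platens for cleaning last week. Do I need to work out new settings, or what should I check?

Don't work out new settings yet. The platens are very probably hotter than the display says, because the temperature sensor was dislodged during cleaning. A poorly seated sensor reads low, so the controller keeps heating. That explains the heater light, and a blank spreading means the COC is well above its glass transition.

Check in this order:

- Measure the real temperature. Tape an independent thermocouple to each platen, close them nearly shut and watch the warm-up to 75 °C. Switch off if either runs well past it. Avoid an infrared thermometer, which misreads shiny metal.
- If they run hot, unplug the press, let it cool and inspect the sensors. Each should sit fully in its hole or be clamped firmly, with thermal paste if it originally had any. Look for pinched leads too.
- If there are two heating zones, check that the sensor or heater plugs weren't swapped. One platen running hot while the other stays cool is the giveaway.
- If the temperatures are right, check the load. Missing spacers, stops or compliant pads, or a disturbed pressure setting, could overload the chips, although that wouldn't explain the heater light. Pressure-indicating film will show whether the platens went back parallel.

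If the sensors are seated and correctly connected but still disagree with your probe, check the controller's sensor type and offset, then replace the suspect sensor. Heating that continues with the light off suggests a stuck relay, which needs repair before further use.

Avoid compensating with a lower setpoint, since a loose sensor's error will drift and the heater could run away. If you emboss on the same press, check the channel depth of anything made since the cleaning.

Once the readings agree within a degree or two, run a blank on the old program and measure its thickness before and after. If it holds, bond and section one chip, then go back to production.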